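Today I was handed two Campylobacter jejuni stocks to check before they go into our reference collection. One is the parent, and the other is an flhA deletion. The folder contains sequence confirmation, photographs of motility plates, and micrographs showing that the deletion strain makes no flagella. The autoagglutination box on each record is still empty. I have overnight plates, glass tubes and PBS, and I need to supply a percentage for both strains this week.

My most important step is to match the suspension medium to the defect I expect. If this strain merely had fewer flagella, I would worry that PBS or plain broth could make it look like the parent, and I would pilot Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours. But the micrographs show no flagella, which fits the loss of a core export protein. PBS is generally adequate for that, so I will use it.

I will fill three glass tubes per strain with 5 mL of suspension at OD600 1.0. The top 1 mL comes off straight away for a baseline against a PBS blank. The rest can stand at room temperature where nobody will knock the rack. After 24 hours, I will gently take another 1 mL from the top and work out 100 × (baseline OD − final OD) / baseline OD.

I expect the parent to settle and the deletion strain to stay turbid. After a repeat from fresh plates, I will enter the percentages and assay conditions.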